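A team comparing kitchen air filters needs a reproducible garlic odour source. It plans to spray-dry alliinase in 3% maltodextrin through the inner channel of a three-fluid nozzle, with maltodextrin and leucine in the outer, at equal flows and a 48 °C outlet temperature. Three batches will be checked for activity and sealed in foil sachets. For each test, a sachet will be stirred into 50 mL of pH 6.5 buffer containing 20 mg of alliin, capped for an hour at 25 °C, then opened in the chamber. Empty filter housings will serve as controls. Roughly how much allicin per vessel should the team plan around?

Two molecules of alliin give one of allicin. With molar masses of about 177 and 162 g/mol, 20 mg of alliin is 0.113 mmol and can yield at most 9.2 mg of allicin, or about 0.18 mg/mL in the vessel.

A shortfall could come from enzyme damaged during drying, but a 48 °C outlet is mild, maltodextrin is protective, and the batch activity checks would reveal a serious loss. Moderate damage would mainly slow the reaction without lowering its endpoint, and an hour is generous for an enzyme that normally finishes in minutes. Leucine may delay wetting, though probably only briefly in stirred buffer. The pH suits alliinase, and allicin should decompose little in an hour at 25 °C. The less certain points are the unstated enzyme dose and the form of the alliin, since synthetic material can contain a diastereomer that reacts more slowly. With ample enzyme, much of that should also convert.

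The amount in the liquid is not the airborne dose. Most allicin will stay dissolved, and much of the smell will come from small quantities of more volatile sulphur compounds derived from it. That does not undermine a comparison in which every vessel has the same history. Odour could also decline through wall adsorption or leakage and resemble filtration, but the empty housings experience those losses too. A weak sachet could flatter a filter, yet with alliin limiting the yield, modest differences in activity should largely disappear by the time the cap comes off.

The team can proceed as designed and plan around 8 mg of allicin per vessel, treating that as an estimate for nearly complete conversion, with 9.2 mg as the ceiling.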